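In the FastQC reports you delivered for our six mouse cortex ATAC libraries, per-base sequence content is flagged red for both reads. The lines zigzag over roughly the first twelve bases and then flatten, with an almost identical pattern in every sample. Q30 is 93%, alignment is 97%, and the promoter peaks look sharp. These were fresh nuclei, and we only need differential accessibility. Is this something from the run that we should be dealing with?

No, that's the normal signature of an ATAC library, and there's nothing to fix. Tn5 prefers certain sequences where it inserts, and both reads begin at an insertion site, so the first dozen or so bases have an uneven composition. FastQC flags it because it expects random fragmentation. The matching pattern across samples, along with your Q30, alignment rate and sharp promoter peaks, is what good data look like.

Leave those bases on. They're real genomic sequence, and clipping them shifts the apparent insertion sites without removing the preference. Only adapter read-through needs trimming. Since the bias is shared across samples, it largely cancels in differential accessibility. Correction matters mainly for footprinting, where a tool such as TOBIAS handles it.

You can go straight on to removing duplicates, mitochondrial reads, alignments below about MAPQ 30 and ENCODE blacklist regions. Build one consensus peak set across all six libraries, count fragments per sample, and give the raw counts to DESeq2 or edgeR. Before testing, look at a PCA and check that TSS enrichment and the fraction of reads in peaks are comparable between groups, since differences in preparation quality can pass for biology.

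If FastQC also flags GC content or duplication, those warnings are common in ATAC too, because reads concentrate in open, often GC-rich regions.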